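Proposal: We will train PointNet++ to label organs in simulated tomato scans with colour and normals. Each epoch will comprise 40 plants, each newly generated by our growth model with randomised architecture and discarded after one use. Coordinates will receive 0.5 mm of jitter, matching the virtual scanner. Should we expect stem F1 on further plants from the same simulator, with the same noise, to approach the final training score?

Review: Forty plants with such slight jitter gave me pause. When a small set is recycled, a network probably learns its positions by heart, and realistic noise is too weak to interfere. On a few dozen real tomato clouds, it can take jitter of 4-11% of height, enough to erase organ shapes, to gain some 15 points of stem F1.

But that kind of overfitting depends on meeting the same plants again, and these are used once. Every training batch is already unseen data from the distribution you will test on. The two scores should therefore agree within sampling error, if calculated the same way. The jitter here only has to represent the scanner, so keep 0.5 mm and proceed as written.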